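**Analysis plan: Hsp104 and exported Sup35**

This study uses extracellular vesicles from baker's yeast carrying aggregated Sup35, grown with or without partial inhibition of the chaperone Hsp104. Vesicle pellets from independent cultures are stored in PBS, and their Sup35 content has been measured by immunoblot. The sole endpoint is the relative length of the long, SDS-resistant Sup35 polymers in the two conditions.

We will use semi-denaturing agarose electrophoresis (SDD-AGE). Glutaraldehyde cross-linking before lysis would be needed if we were comparing small or detergent-sensitive oligomers, which can differ between vesicles with matching agarose profiles. Our endpoint includes neither. It concerns exactly the polymers that agarose separates and that cross-linking followed by SDS-PAGE leaves unresolved.

Samples containing equal Sup35 will be incubated in 2% SDS loading buffer for 10 minutes without heating. Both conditions will share each 1.5% agarose gel, with 0.1% SDS in the gel and running buffer. A boiled sample will locate the monomer. After transfer, membranes will be probed for Sup35 and imaged below saturation.

For every lane, we will subtract background, exclude the monomer region, and find the migration distance that divides the polymer signal in half. Treated and untreated values will be compared within gels, with the culture as the unit of replication. Reduced migration will be interpreted as greater polymer length, and conclusions will apply to the SDS-resistant population only.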